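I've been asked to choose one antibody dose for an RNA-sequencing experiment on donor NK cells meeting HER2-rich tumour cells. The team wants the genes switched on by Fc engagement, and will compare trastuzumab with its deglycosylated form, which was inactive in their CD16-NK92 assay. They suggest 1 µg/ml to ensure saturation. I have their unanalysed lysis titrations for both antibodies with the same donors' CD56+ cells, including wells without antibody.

I need to establish where the comparator is actually inactive. Primary cells are much more sensitive than NK92 cells, and at 1 µg/ml deglycosylated antibody may produce about two-fifths of parental killing. That contrast could hide Fc-responsive genes.

I'll subtract each donor's antibody-free lysis from both curves and choose a dose where the parent nears its plateau while the comparator remains at baseline. That may be just below 10 ng/ml, but these donors' curves must decide. Since absent lysis doesn't prove absent signalling, I'll also request antibody-free and F(ab')2 sequencing arms.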